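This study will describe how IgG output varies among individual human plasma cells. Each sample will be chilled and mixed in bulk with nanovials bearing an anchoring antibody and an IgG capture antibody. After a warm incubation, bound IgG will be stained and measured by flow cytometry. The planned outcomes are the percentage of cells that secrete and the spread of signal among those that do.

Both outcomes will be calculated only from samples prepared as follows. Cells will receive unconjugated soluble anti-IgG at about 25 µg/mL before contacting nanovials, because IgG released during loading, even on ice, otherwise sticks to neighboring nanovials and inflates the positive percentage. This blocker will be rinsed out cold, before warming, so that it cannot compete for genuine signal. Capture at 37 °C will last about 30 minutes, since longer periods can saturate nanovials and compress the spread. A pilot with and without blocker will check that background falls while bright cells stay bright.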